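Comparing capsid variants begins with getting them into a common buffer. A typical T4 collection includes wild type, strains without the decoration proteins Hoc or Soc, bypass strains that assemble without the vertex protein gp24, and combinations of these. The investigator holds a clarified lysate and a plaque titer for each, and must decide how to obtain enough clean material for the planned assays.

Choose the process from the whole genotype. A single hollow-fiber protocol is tempting because the membrane retains every strain, but survival can differ. In particular, removing Hoc from a gp24 bypass strain can leave it vulnerable during pumped filtration, although Hoc contributes little to heat or pH tolerance. Hoc may brace the head, but the evidence is narrow, and an accompanying capsid substitution could contribute.

Assign this combination to size exclusion. Run Sepharose 4B in the destination buffer under gravity or low pressure, and pool the void-volume peak. Divide large samples among several runs. The resulting dilution is often acceptable for plaque and adsorption assays, and a richer lysate can offset it.

Hollow fiber remains suitable for wild type and for mutants that pass repeated pilots. Process a small portion under production conditions, with wild type and an unpumped aliquot as controls. From same-day replicate counts, calculate recovery as (final titer × final volume)/(starting titer × starting volume), separately for exchange and concentration. Base each strain's expected yield on its own result.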